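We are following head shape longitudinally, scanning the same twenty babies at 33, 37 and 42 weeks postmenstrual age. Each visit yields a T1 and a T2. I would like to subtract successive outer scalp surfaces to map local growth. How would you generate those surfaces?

Use T1 alone at every visit. Adding T2 to FSL Betsurf can nearly double average scalp error, even at term, and local misses could masquerade as growth. Pick the threshold maximising w0 × w1 × (m0 − m1)², with w the voxel fraction and m the mean intensity on either side. Fill in three planes and extract the boundary. Expect averages resembling T1-only Betsurf, with far smaller worst errors. Evidence is limited, so compare both against a few tracings per visit, watching the 95th percentile and maximum distances.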